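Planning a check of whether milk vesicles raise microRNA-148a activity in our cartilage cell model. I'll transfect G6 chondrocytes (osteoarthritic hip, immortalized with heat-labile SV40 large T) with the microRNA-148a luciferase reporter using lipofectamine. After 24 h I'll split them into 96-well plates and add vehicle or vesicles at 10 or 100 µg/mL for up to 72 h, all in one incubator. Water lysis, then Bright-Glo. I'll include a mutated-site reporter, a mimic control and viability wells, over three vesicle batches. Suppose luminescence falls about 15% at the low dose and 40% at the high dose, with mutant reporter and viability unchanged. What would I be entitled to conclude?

The large T antigen is heat-labile, so its activity, and with it the cells' growth and differentiation state, depends on culture temperature. It also binds p53 and Rb and could shift baseline microRNA levels or reporter expression. Could that produce the drop in luminescence?

It would have to act differently in vesicle and vehicle wells. Here all wells contain the same line, split after transfection and held in one incubator, so they share the same large T state. If vesicles interacted with that state to change cell number, promoter activity or luciferase stability, the mutated-site reporter should fall too. It doesn't, and viability is also unchanged. Immortalization might influence the size of the response, but it gives no good explanation for dose-dependent suppression that needs an intact microRNA-148a site. My question is also about this cell model, so its background is no obstacle to answering it.

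Provided the mimic suppresses the reporter as expected and the pattern holds across the three batches beyond replicate scatter, I can conclude that the milk vesicle preparations raise microRNA-148a activity in G6 chondrocytes in a dose-dependent way. I'll report this as about 15% site-dependent repression at 10 µg/mL and 40% at 100 µg/mL, relative to time-matched vehicle, with batch as the unit of replication. That conclusion holds whether the extra activity comes from delivered or induced microRNA.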